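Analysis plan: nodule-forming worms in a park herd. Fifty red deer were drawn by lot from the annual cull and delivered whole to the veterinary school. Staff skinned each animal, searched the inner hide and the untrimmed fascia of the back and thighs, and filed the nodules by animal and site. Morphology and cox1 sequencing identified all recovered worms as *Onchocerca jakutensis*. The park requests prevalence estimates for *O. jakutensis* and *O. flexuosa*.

Standard binomial estimates will be used. A zero for *O. flexuosa* is uninformative when only hides have been searched, because its nodules usually remain on the back muscles after skinning. Here that fascia was inspected intact in every deer, along with the hide, so the zero counts as evidence and no further collection is needed.

The animal will be the unit of analysis. Since selection was by lot, all 50 deer enter both denominators. Prevalence of *O. jakutensis* will be the number with a confirmed nodule divided by 50, with an exact 95% interval.

For *O. flexuosa*, the upper 95% limit will be approximated as 3/(n × s), where n is the number examined and s is the probability of detecting an infected deer. Perfect detection gives 3/50, or 6%. Because s was not measured, we will also show that an assumed value of 0.75 gives 8%.

The report will conclude that *O. flexuosa* was not detected and is at most uncommon in the culled population under these assumptions. Species that form no nodules are outside its scope.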